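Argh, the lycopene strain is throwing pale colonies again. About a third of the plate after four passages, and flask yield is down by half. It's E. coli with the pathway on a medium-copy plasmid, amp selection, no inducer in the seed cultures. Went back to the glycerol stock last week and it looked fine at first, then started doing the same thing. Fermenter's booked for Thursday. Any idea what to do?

Most likely nonproducers are taking over through plasmid loss, since ampicillin gets destroyed quickly and leaky expression makes the pathway costly. The other candidate is a broken pathway, often from an insertion sequence.

Patch pale colonies onto fresh amp plates today. No growth means plasmid loss. Growth, or pale colonies already thriving on fresh selective plates, points to mutation, so send a couple for whole-plasmid sequencing.

For Thursday, cover both. Retransform with verified plasmid, or pick red colonies straight from the stock. Use 100 µg/mL carbenicillin, grow at 30°C, and add 0.5% glucose if the promoter is lac or arabinose controlled. Run three separate short seeds, and use the one whose induced test sample is reddest.

If it recurs, try a tighter promoter, lower copy number or chromosomal integration.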